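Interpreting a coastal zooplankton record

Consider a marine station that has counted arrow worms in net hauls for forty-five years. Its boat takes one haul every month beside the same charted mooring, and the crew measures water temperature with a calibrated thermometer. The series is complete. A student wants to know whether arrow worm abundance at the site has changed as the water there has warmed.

Sampled temperatures can depart from regional warming when survey routes wander across spatial gradients, sometimes enough to reverse the trend. Here every haul comes from one mooring on an unchanging schedule, so route drift cannot contribute, and the ordinary analysis is appropriate.

The student should fit temperature = month effect + b × year + error, then model abundance with the same predictors and a suitable count distribution. Both trends should be reported with intervals that allow for serial correlation. They describe change at the site, although their association alone does not prove causation.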